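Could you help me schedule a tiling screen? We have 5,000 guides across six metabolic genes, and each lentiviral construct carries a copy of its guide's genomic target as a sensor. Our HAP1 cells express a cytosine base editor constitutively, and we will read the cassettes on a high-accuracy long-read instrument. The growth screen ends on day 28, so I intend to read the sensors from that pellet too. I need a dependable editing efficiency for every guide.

Give the sensors their own harvests, on days 10, 14 and 17. An edit is permanent, but your measurement also depends on which cells have multiplied. If active editor slows growth, cells with little activity gain ground. From about three weeks, measured editing can fall and replicates can diverge. Neither extra cells nor a different sequencer prevents this.

1. Make at least two independent infections at roughly 800 cells per construct. Besides the main harvests, take pellets on days 3, 6, 21 and 27 to see the rise and any fall.
2. Retain guides with at least 100 reads in every sample you compare.
3. Plot mean C-to-T editing at protospacer positions 4–8 against day. Correlate the replicates at each position, and correlate the days with one another.
4. Select consecutive days with near-maximal editing and good agreement between both replicates and neighboring days. This is the decision that matters most. Leave out later days once editing or agreement drops, but keep them if both hold. Do not assume the first week is safer, since editing may still be climbing.
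5. For each guide and position within a replicate, divide summed edited reads by summed total reads over those days. Three pellets from one culture still make one replicate.
6. Compare the pooled replicates before merging them. Use mean squared differences as well as correlation, which can conceal gaps at highly edited positions.
7. Lentiviral recombination separates some guides from their sensors. Measure each guide's correctly paired fraction in early reads spanning both, then calculate efficiency as edited reads / (total reads × correctly paired fraction).

If you can, cross-check by transiently transfecting the editor into cells carrying the library and harvesting about three days later. The suggested days rest on one cell line, and editor toxicity is an unproven explanation, so let your HAP1 time course decide.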